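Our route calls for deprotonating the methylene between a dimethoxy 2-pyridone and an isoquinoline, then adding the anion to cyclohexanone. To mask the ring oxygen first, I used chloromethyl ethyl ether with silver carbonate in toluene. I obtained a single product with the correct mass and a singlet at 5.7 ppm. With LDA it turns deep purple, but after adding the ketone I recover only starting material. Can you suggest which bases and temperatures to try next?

A quick base screen would assume that you have the O-ether, and you probably have the N-isomer. With this chloromethyl ether, silver carbonate can alkylate nitrogen exclusively. That isomer can turn purple yet give no adduct, presumably because its anion is too stabilised. Neither your mass nor your singlet distinguishes the two.

Check the protecting group's acetal-type methylene carbon first. Expect about 91 ppm on oxygen and 71–78 ppm on nitrogen. HMBC correlations from its protons to both carbons flanking nitrogen confirm the N-isomer.

If so, redo the protection without silver. To the unprotected pyridone in dry DMF (0.3 M), add diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents), a volatile carcinogen, in the hood. Stir for 3 hours at room temperature, add water and extract with ethyl acetate. Oxygen should be favoured, but precedent is thin, so check a small portion by crude NMR. Separate on silica with 9:1 hexanes/ethyl acetate.

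Treat the verified O-ether with LDA (1.2 equivalents, THF, −78 °C, 90 minutes), then with the ketone for 5 hours.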